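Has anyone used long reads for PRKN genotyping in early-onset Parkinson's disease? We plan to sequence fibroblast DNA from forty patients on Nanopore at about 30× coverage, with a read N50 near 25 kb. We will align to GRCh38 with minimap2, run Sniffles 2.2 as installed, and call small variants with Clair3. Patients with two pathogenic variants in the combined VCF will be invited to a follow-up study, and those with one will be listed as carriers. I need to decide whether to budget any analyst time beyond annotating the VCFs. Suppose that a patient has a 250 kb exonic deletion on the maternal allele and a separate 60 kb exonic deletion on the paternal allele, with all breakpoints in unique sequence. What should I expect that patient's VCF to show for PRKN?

Long reads have been used to resolve PRKN structural variants, but whether this pipeline reports both deletions depends on the reads and on the caller's filters.

Read length should not be limiting, because a read only has to cross the deletion junction. Each allele receives about 30/2 = 15× coverage. Assuming that a fifth of junction reads anchor poorly leaves 15 × 0.8 = 12, and even half that should support a candidate. Unique breakpoints remove most mapping ambiguity. Clair3 will not report events of this size, so both calls depend on Sniffles.

Filtering is less secure. Sniffles2 applies an additional coverage check to long deletions, by default probably those above 50 kb, requiring central depth below roughly two-thirds of flanking depth. Those values are assumed here for the installed version, and both deletions would be subject to them.

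An isolated heterozygous deletion gives 15/30 = 0.5 and passes. However, the cutoff is about 30 × 2/3 = 20 reads, only five above the expected depth, while local sampling noise is about √15 ≈ 4. A true deletion could therefore occasionally be dropped despite good junction support.

Overlap could narrow that margin. If one flank lay within the other allele's deletion, flanking depth would average (30 + 15)/2 = 22.5, and a central depth of 15 would give 0.67, right at the cutoff. Separate, non-overlapping deletions avoid this, but other patients' deletions may not.

The most likely result is two heterozygous deletion records, of about 250 kb and 60 kb, without proof that they lie in trans. Confidence is moderate, because there is a real risk that one is silently filtered and the patient listed as a carrier.

Modest analyst time is therefore justified. Before patients are classified, everyone with fewer than two pathogenic variants should have depth and split reads inspected across PRKN, alongside a Sniffles rerun with quality filtering disabled.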